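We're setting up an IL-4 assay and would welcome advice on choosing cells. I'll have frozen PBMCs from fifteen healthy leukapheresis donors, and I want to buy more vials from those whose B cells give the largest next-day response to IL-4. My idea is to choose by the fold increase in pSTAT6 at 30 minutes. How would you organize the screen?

Add a next-day CD23 measurement before you buy. With IL-13, limited donor evidence shows that B cells occasionally have high pSTAT6 and still fail to induce CD23. That mismatch isn't established for IL-4 in primary B cells, but a natural truncated IL-13Rα1 does reduce later IL-4 responses in a B-cell line, so check your own material.

Isolate B cells from all fifteen by negative selection, and culture them with and without your assay's IL-4 concentration. Take your 30-minute pSTAT6 sample, then stain for viability, CD19 and CD23 after one day. Subtract the percentage positive for CD23 in the parallel untreated culture from that in the treated one, and plot the result against pSTAT6.

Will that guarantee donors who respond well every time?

No. It shows whether the readouts agree in these samples. CD23 induction hasn't been established as a stable ranking of donors, so a later collection could differ.

Order from the lots you tested. Choose by pSTAT6 if it follows CD23, and by CD23 induction if repeat runs on viable cells keep separating them.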